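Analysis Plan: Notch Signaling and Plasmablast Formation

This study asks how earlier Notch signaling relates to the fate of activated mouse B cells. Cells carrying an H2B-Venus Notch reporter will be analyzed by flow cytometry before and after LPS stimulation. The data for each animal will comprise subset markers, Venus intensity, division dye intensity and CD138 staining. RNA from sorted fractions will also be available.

The primary analysis will compare Venus-low frequencies across CD138 bins within each division peak, separately for each animal. We expect the frequency to increase with CD138. We will not reconstruct past signaling by correcting for divisions alone, because dimness also tracks differentiation.

Baseline marginal zone cells will be gated at the histogram valley, and Hes1 will be measured on both sides. About half are expected to be dim yet Hes1-high, and these appear more prone to differentiate. Dim cells will therefore not be classified as unsignaled. Because existing support is correlative, effect sizes will be estimated here.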